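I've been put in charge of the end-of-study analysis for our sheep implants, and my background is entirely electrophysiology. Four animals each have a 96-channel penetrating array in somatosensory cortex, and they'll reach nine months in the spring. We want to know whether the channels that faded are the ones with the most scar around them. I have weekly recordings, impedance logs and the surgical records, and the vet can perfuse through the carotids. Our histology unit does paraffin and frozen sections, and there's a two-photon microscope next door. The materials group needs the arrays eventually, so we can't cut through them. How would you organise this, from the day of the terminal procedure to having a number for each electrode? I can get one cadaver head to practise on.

I'd fix with the arrays in place, withdraw them, and measure scar around each tip's track in frozen sections. Rehearse removal and sectioning on the cadaver with a dummy array, though it won't reproduce adhesions.

1. Take final recordings and impedances, then perfuse both carotids with roughly 2 L heparinised saline and 4 L of 4% paraformaldehyde.
2. Cut the wire bundle before lifting the bone. Photograph the array, ink one corner's position, and postfix the block for 24 to 48 hours.
3. Withdraw the array straight upwards. Before cleaning or handover, image it by two-photon, using second harmonic generation for collagen, because scar can leave with the shanks. Normal pia is also collagenous and can end up over the tips during removal, so overlay any vessels, mirrored, on a pre-insertion photograph if you have one. A match indicates pia, which shouldn't count as scar, and large spikes there in late recordings suggest the tips were in cortex. Otherwise, leave its origin open.
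4. Sink the block in 30% sucrose and cut serial 30 µm sections perpendicular to the tracks, photographing the block face. Each track's disappearance locates its tip.
5. Stain alternating series for GFAP with NeuN, and Iba1 with collagen I, testing antibodies on spare sheep cortex first.
6. Blind to recordings, measure GFAP intensity within 50 µm of each track edge near the tip, normalised to distant cortex. That is your primary number, with neuron density second.
7. Regress each channel's spike amplitude decline on it within each sheep, allowing for depth and correlation between neighbours. Exclude electrically broken channels.

Verify the channel map now, since one mirrored section scrambles every pairing.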